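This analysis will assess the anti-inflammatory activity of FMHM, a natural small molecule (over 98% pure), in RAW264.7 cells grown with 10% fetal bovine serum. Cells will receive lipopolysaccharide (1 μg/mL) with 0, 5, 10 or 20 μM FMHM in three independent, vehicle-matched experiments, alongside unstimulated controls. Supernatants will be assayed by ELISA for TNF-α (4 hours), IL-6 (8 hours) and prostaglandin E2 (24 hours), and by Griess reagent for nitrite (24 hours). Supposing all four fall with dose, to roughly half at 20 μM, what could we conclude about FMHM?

The main rival to reduced mediator production is cell damage, since viability is not measured. Halving TNF-α within 4 hours would require roughly half the cells to be disabled almost immediately. Progressive killing or growth arrest, in cells doubling roughly every 12 to 20 hours, should instead affect the 24-hour readings much more than the early one. Similar reductions at 4, 8 and 24 hours therefore argue against gradual toxicity. Rapid injury that then levels off remains possible, but is less likely.

Depletion and assay interference fit poorly. Nitrite typically reaches roughly 20 to 50 μM, against at least 400 μM arginine in standard media, so substrate should last. FMHM at 20 μM could conceivably scavenge some nitric oxide, but that would not also halve two cytokines and a prostaglandin.

The reasonable conclusion is that FMHM dose-dependently suppresses lipopolysaccharide-induced mediator release in RAW264.7 cells, with half inhibition near 20 μM nominal concentration in 10% serum. This supports anti-inflammatory activity in vitro, and a parallel viability measurement would be needed before calling it non-cytotoxic. The results do not identify a target or establish efficacy in animals.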